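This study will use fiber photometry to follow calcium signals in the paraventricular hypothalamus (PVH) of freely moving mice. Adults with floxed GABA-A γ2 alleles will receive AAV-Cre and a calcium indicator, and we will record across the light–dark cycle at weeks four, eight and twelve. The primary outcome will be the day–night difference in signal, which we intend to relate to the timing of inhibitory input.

Adult PVH γ2 deletion causes apoptosis by week eight and tissue loss by week twelve, so a flatter signal could reflect missing neurons. The test of inhibitory timing will therefore use adult replacement with a Cre-activated, constitutive Rosa26 γ2 copy, verified as steady and near native protein levels. At every recording age, including week four, parallel animals will provide cleaved caspase-3 staining and Nissl neuron counts against injected controls. We will interpret a group's fluorescence as altered signaling only if it shows neither neuron loss nor increased caspase-3.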